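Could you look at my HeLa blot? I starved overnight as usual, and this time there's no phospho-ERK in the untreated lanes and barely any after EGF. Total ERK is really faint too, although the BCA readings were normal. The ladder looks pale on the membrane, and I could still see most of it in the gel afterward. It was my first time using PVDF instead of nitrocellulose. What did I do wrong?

The transfer failed, most likely because the PVDF wasn't wetted in methanol first. Unlike nitrocellulose, PVDF is too hydrophobic to wet in transfer buffer alone. The ladder left in the gel and the faint total ERK both point to transfer, so there's no reason to change your starvation or EGF treatment.

Next time, soak the membrane in 100% methanol for 30 to 60 seconds, until it is evenly translucent, rinse in water, and equilibrate in transfer buffer for five minutes. Keep it wet during assembly, and repeat the methanol step if white patches appear.

If you did activate it, suspect too little current or time, from a wrong program or incorrectly made buffer, followed by poor contact in a loose sandwich. Make fresh buffer (25 mM Tris, 192 mM glycine, 20% methanol), replace flattened sponges and roll out bubbles. A cold wet transfer at 100 V for an hour is plenty for ERK. Compare the current with your usual runs, since an odd reading suggests a buffer or connection problem, whereas patchy transfer suggests poor contact or wetting.

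Rerun the same lysates at about 20 µg per lane, since reprobing won't recover protein that never reached the membrane. Stain with Ponceau before blocking and continue only if the lanes are clear and even. If they are still weak, transfer duplicate lanes onto nitrocellulose alongside the PVDF. Failure on both implicates the apparatus or buffer, and if only nitrocellulose works, it's perfectly good for ERK.

Probe for phospho-ERK first, in 5% BSA, and then total ERK. Untreated lanes may still be nearly blank for phospho-ERK, as expected in starved HeLa cells, but five to ten minutes of EGF should give a strong doublet at 42 and 44 kDa.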